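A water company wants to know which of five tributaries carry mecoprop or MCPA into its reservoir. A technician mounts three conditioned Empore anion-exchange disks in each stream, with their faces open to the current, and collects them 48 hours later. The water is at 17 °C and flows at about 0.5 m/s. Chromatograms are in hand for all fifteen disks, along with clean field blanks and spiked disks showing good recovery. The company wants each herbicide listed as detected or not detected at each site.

What a bare anion-exchange disk can tell you depends on how long it has been in the water. In a fast current it can begin to lose structural integrity after about a week, becoming difficult to handle or extract at all. That timing rests on limited evidence, so longer bare exposures should first be tried with spare disks. Extended sampling normally calls for a protective polyethersulfone membrane.

These disks were collected after two days, comfortably within the one to four days suited to bare screening. Their rapid uptake is an advantage here, and the results can be read in the ordinary way.

Match each peak against an authentic standard, and compare its size with the field blank and the detection limit. List a herbicide as detected where its identity is confirmed and its signal exceeds both, noting how many of the three disks agree. Otherwise list it as not detected during those 48 hours, and give the limit in nanograms per disk. The survey needs no repeat with covered disks.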